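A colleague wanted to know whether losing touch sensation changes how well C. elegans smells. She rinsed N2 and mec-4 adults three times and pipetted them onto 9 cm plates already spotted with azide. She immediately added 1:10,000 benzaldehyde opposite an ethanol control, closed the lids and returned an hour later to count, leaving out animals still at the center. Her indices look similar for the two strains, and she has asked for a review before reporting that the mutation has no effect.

A report of no effect could miss a real enhancement in the mutant. Washed mec-4 worms stay in clumps for about 15 minutes, so N2 probably set off in a fresh gradient while the mutants lost a quarter of their hour. Meanwhile, the benzaldehyde was evaporating and spreading. Leaving out animals at the center cannot repair this, because those that departed late are still counted. Extra time alone cannot bring the original gradient back either.

She should repeat the experiment so that both strains are moving freely before any odor is present.

1. Put the rinsed worms in the middle of an unseeded 9 cm plate with no odorant or azide, and wick away the liquid.
2. Wait 15 minutes and check that the clumps are gone. This is the essential change. If a pilot shows that the mutants need longer, give N2 the same extension.
3. Spot 1 µL of diluted benzaldehyde on one side and 1 µL of ethanol on the other.
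4. Five minutes later, add 1 µL of 1 M sodium azide to each spot. Applied beforehand, it could paralyze wanderers that had nothing to smell yet.
5. Leave all plates for the same period, longer than 2 hours, at 18–22°C. A warmer room can alter the outcome considerably.
6. Count paralyzed worms in one stereomicroscope field centered on each spot, and calculate (odor − control) / (odor + control). Including worms elsewhere would drag a slow strain toward zero.

She should also record the fraction trapped, since small counts are unreliable, confirm that ethanol-only plates score near zero, and try several dilutions. If the clumps persist, she can pick about 20 unwashed worms onto an empty plate to shed food, then test them on a 6 cm plate as a noisy cross-check.

The timings come from experience with one allele, and the bias is inferred and unmeasured. Running her old schedule alongside the new one would show how much it matters.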